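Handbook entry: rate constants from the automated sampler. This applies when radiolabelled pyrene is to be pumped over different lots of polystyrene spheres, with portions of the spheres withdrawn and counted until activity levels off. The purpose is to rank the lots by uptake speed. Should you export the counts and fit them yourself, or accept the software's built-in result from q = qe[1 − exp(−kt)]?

Export the counts.

1. Omit (0,0) and fit q = qe − (qe − q0)exp(−kt) with q0 free. The built-in equation blends any fast start with slower uptake, raising k as much as tenfold.
2. Also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0, with initial rate r0 and relaxation time τ, because a small q0 cannot exclude blending.
3. If k falls substantially, report both phases, since one constant misrepresents them.
4. Blending can reverse the order of lots, so accept only rankings that both refits support.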